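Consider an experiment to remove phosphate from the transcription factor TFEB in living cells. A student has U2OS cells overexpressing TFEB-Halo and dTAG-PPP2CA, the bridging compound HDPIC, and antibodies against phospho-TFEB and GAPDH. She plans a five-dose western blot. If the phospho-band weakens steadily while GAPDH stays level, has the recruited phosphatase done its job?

Such a blot cannot tell her. In this system, rising doses of HDPIC or PhosTAC7 deplete TFEB-Halo without producing the downward shift of dephosphorylation. Less TFEB means a weaker phospho-band, however even the GAPDH looks. The informative quantity is phospho-TFEB divided by total TFEB, and a decrease counts only when it requires both the compound and active phosphatase, with the inactive H118Q mutant as the control. For TFEB, the tags should change too. Express TFEB-dTAG with bromoTAG-PPP2CA, and treat with 100 nM BDPIC for two hours.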